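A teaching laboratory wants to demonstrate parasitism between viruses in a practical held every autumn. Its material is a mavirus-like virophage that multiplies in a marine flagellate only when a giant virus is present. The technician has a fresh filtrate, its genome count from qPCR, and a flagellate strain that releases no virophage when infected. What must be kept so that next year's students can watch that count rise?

The count rises only if particles are infectious, and freezing reportedly destroys that ability. Integrated DNA, however, survives whenever its cell does. It follows that you should freeze carriers, provided this virophage integrates and reactivates.

Carriers must live, so inoculate the strain without giant virus. With independent integration averaging m copies per cell, the carrier fraction is 1 − e^(−m), about 18% at m = 0.2. Therefore, clone and screen before freezing.

Each autumn, induce with giant virus and amplify once at low virophage dose. Evidence is sparse, so first test both thawed carriers and thawed filtrate.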